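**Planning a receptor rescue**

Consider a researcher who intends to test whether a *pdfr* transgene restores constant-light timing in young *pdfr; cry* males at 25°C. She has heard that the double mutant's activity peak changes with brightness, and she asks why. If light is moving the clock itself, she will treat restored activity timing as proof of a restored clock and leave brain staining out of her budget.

The cause is not known. The peak in *pdfr; cry* flies comes about five hours earlier at 1,000 lux than at 30, while *cry* controls move less than an hour. Light might shift the clock, or it might directly boost or suppress activity and so move the fitted peak. That second possibility, called masking, has not been demonstrated. Even in light-dark cycles, PER in key evening neurons of these double mutants cycles weakly and remains mostly nuclear. She therefore cannot read the state of the clock from activity.

Whatever the cause, the rescue needs several intensities. A delay of roughly six hours in dim light nearly vanishes in bright light, where an inactive transgene could look successful.

1. Prepare *cry* controls, double mutants and transgene-carrying double mutants in a matched background, with about 30 young males per genotype and intensity.
2. Run them side by side at 25°C, at 30 and 1,000 lux. Measure lux and irradiance at the tubes.
3. Entrain for five or six days in 12:12 light-dark, then record nine days of constant light.
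4. Fit a cosine to each fly's second day and take its peak. Double-mutant rhythms tend to fade after four or five cycles.
5. Calculate circular means, assigning no phase to a group whose peaks do not cluster.
6. Subtract the control mean at the same intensity, and wrap as ((difference + 12) mod 24) − 12. Values near twelve hours have no clear direction.
7. If the differences change with intensity, add intermediate levels and report each. Give rhythmicity and period for days three to nine.

Activity timing is rescued if the transgenic flies track controls across the range, including dim light, where there is a large delay to correct. Since she also wants to claim a restored clock, she should keep the staining and measure PER amplitude and nuclear versus cytoplasmic localization in pacemaker neurons across the cycle.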